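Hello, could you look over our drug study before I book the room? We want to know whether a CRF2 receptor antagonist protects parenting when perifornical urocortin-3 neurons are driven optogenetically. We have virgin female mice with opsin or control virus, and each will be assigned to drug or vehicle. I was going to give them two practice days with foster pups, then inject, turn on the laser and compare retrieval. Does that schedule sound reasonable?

Virgin females learn parenting so readily that one unstimulated encounter can leave it resistant to this stimulation. Your practice days could remove the deficit, leaving the antagonist nothing to rescue.

Cancel them and keep every mouse pup-naive. Test all four groups identically with laser ON, OFF, ON, for five minutes daily, giving the assigned injection before each session. First confirm that vehicle-treated opsin females decline in session three while their controls improve. Then test whether the drug reduces that virus-by-session interaction. Evidence on order is limited, so pilot both orders if animals allow.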